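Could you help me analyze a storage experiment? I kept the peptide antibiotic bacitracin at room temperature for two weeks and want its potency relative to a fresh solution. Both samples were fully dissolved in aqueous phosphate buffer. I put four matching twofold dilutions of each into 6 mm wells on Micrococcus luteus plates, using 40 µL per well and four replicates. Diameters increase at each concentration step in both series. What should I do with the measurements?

You can use a conventional parallel-line analysis. The peptides that call for extra caution are hydrophobic ones delivered from organic solvent, whose zones can shrink or disappear under heavy loading. Your bacitracin is dissolved in buffer, and its zones widen all the way up your series, so you need no additional range finding.

First, subtract 6 mm from each diameter, halve the remainder and square it. Plot that value, y, against log₁₀ of the nominal concentration for each sample. Check that both plots are reasonably straight and parallel, allowing for differences between plates.

Next, fit y = a + b log₁₀ C with one shared slope and a separate intercept for each sample. The relative potency is R = 10^((a_stored − a_fresh)/b), and 100R is the percentage retained. Give a confidence interval based on your replicates.

If the stored sample's line lies below the fresh one by more than the assay's uncertainty, you can read that as lost potency in the usual way. Keep your conclusions within the concentrations you measured.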